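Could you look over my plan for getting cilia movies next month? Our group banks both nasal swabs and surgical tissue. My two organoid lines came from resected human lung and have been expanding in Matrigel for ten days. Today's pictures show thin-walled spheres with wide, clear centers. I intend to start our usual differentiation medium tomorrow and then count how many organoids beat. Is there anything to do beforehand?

Go ahead tomorrow. A direct switch can disappoint with swab-derived nasal organoids, which are often solid and probably lack space for inward-facing cilia. Those may benefit from four days without growth factors, though reports are mixed and you would need to test that on any nasal lines. Yours are lung organoids with wide lumens already, so they need no such step.

Follow your normal feeding schedule, check the luminal edges at about 400× on a fixed day, and report the beating fraction across all organoids. Confirm ciliation with acetylated tubulin staining.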